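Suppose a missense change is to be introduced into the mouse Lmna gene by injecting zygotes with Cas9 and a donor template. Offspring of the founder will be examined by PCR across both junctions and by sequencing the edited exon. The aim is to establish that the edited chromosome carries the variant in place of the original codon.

Correct junctions and mixed reads cannot establish this, because a large tandem duplication can leave a normal copy beside the edited one, and heterozygotes show normal sequence anyway. This occurs with ES-cell targeting. Its frequency with CRISPR is unknown, but the check is cheap. In the established line, measure both versions of the exon together by digital PCR against a reference on another autosome. Copy number is 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Accept replacement if heterozygotes have two copies, and withhold the claim if they have three.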